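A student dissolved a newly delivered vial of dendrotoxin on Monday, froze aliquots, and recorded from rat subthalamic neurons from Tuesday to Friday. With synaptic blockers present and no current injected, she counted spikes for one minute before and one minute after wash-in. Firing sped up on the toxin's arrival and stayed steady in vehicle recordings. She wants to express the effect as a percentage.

Compare each cell with its own baseline. A cell firing at rate r for time T produces N = rT spikes. With equal windows, T cancels, so the percentage change is 100 × (N after − N before) / N before.

Lost potency can hide an effect, which is a concern when unverified dendrotoxin older than roughly four weeks seems to do nothing. Her stock was at most four days old and produced a response, so that concern does not apply. She can average the percentages across cells and report the mean with its confidence interval.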